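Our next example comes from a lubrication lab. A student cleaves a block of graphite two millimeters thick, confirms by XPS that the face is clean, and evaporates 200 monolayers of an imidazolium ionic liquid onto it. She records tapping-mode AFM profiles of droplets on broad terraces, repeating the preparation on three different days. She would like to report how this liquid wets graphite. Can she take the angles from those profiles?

Notice that her carbon is two millimeters thick and is graphite all the way through. There is no foreign support just below the surface.

Why does that matter? When carbon is an evaporated coating, say 20 nm on indium tin oxide, an ionic liquid can lift it or push it aside at doses of around 100 to 200 monolayers. Droplets may then stand on oxide, however complete the coverage looked beforehand. With such a sample, you inspect the coating after dosing and use only doses it withstands. Our student has no coating to lose and no oxide to uncover, so that limit does not carry over.

She can go ahead in the ordinary way. She levels each image against the terrace, checks that the tip is not dragging the liquid, and fits a spherical cap. For height H and base radius a, the angle is θ = 2 arctan(H/a). She then reports the mean and spread across preparations, together with dose and droplet size, and attributes the result to graphite.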